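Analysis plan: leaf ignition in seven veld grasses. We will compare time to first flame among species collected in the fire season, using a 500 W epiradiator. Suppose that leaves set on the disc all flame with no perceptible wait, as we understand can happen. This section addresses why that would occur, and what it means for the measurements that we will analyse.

Grass leaves do ignite immediately on such a disc, an effect known from informal observation, and this removes the delay we need. Excessive heating is the probable cause but is unproven, and touching hot silica could itself start the flame. Our comparison does not depend on settling this, since suspending the leaves works. We will place 0.2 g samples on 2-mm wire mesh 1 cm above the disc, reading 370–400 °C when empty, and expect roughly one to four seconds to ignition. Only filmed mesh delays will enter the species analysis.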